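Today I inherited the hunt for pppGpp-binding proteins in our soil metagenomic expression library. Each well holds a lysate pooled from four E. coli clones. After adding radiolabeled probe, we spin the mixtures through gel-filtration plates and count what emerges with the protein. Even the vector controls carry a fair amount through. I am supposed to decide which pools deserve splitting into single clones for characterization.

These counts sum everything carrying probe through the resin, including GTP-binding proteins. If I split only the highest pools, I could discard a selective binder buried in that background. Unlabeled GTP should expose it, but would also silence targets that accept both nucleotides.

I will therefore run every pool with and without 100 µM GTP, standardize each plate and condition separately, and split pools with Z above 2.5 in either. The benefit is unproven in this format, so I will first check that GTP lowers vector counts while sparing a known selective binder.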